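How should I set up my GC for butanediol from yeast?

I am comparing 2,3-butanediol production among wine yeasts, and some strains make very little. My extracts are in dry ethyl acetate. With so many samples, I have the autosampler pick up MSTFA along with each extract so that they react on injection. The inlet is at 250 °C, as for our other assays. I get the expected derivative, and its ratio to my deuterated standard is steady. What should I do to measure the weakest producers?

The usual approach is to keep the inlet hot and trust the steady ratio, but that can hide a large loss of signal. MSTFA boils near 130 °C and is probably swept out of a hot liner before the reaction finishes. Your deuterated standard suffers equally, so the ratio looks fine.

The main change is to try the inlet at 100 °C, where the reagent should linger. Going much colder tends to impair reaction, transfer and precision.

1. Use 60 seconds splitless, helium at 1.5 mL/min and a 60 °C oven. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract. Use a deactivated retention gap and a high-boiling keeper such as propylene carbonate.

2. Make a fully derivatized reference by heating equal volumes of standard and MSTFA at 70 °C for 60 minutes under an unpierced septum.

3. Divide the co-injection area by the reference area, corrected to equal injected amounts. This apparent yield covers both reaction and transfer, and may be under half even at the best constant temperature.

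4. Scan either side of 100 °C with about four replicates per setting, choosing by yield and precision.

5. If your inlet is programmable, start at 60 °C and ramp at 2 °C/s to 250 °C, with 120 seconds splitless. This may lift the yield to half or considerably more.

6. Add the deuterated standard before extraction and calibrate with the same injection, so that partial conversion can still give accurate concentrations.

Check broth spikes at your reporting limit, and run blanks after high standards, since cool inlets can collect residues. For complete conversion, derivatize in vials at about 70 °C for at least 45 minutes. Those extracts need no cool inlet.

These settings rest on limited experience with chloropropanols, and laboratories disagree, so let your own butanediol scan decide.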